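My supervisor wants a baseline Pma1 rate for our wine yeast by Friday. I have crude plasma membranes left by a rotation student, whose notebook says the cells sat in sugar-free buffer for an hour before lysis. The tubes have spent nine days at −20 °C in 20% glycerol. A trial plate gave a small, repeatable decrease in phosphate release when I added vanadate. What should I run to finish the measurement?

Normally people call the vanadate-sensitive rate Pma1, but yours could consist wholly of oligomycin-sensitive background. Sugar deprivation removes around four fifths of Pma1 activity, and freezer storage around half despite glycerol. After both, it may be unmeasurable.

Make new membranes from glucose-fed cells and assay them that same day beside the old ones. Compare uninhibited wells with 400 µM vanadate wells and 40 µM oligomycin wells, then subtract oligomycin's decrease from vanadate's decrease. Use the fresh result as your baseline. If the old result falls within replicate scatter, call it undetectable.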